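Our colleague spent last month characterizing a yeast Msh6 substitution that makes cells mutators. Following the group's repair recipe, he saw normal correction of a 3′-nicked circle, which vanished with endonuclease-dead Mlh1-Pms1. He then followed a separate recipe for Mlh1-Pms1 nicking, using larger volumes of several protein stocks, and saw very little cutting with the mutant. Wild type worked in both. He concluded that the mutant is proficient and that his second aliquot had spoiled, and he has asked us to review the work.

Most people would purify a fresh batch and repeat both recipes. That could simply reproduce the disagreement, because the recipes may differ in salt. A mutant can activate Mlh1-Pms1 well at 100 mM KCl and barely at all at 140 mM while wild type tolerates both. His dead-enzyme control establishes which nuclease drives repair, but says nothing about whether the buffer is compensating for the mutation.

We recommend auditing the pipetting first. At each stage, total salt equals the summed products of concentration and added volume, divided by reaction volume. An extra 4 µL of stocks containing 200 mM KCl adds 40 mM to a 20 µL reaction, which is enough to change the verdict.

He should then equalize the totals and perform each assay at 100 and 140 mM, always alongside wild type. If wild type loses activity, the upper condition should be the highest intermediate concentration that spares it. The telling outcome would be a double reversal, with higher salt impairing the mutant's repair and lower salt restoring its nicking.

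For these repeats, he should confirm that repair nearly disappears without Mlh1-Pms1, tuning Exo1 from roughly 0.2 nM on 5 nM DNA. The substrate should first spend ten minutes at 30 °C with Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, ATP, 4–5 mM magnesium and 0.5 mM manganese, since ATP without metal will not work. Repair tubes then receive the remaining proteins. Nicking tubes receive no Exo1, RPA or polymerase and are analyzed by denaturing electrophoresis with a probe for the nicked strand. Some discrepancy may persist because two-hour repair is more forgiving than thirty-minute nicking.

His revised report should give (mutant − background)/(wild type − background) for each salt level, based on no fewer than three experiments. Evidence for this behavior is limited, and 140 mM is no universal cutoff. For now, we would withhold the word "proficient," particularly since the cells indicate otherwise.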